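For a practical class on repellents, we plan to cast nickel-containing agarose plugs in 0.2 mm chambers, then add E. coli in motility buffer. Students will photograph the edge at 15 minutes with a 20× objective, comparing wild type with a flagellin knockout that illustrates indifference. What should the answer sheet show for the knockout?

Those cells depend on being carried up to an object that is already standing in the chamber. An arriving suspension can slip past the liquid hugging an object, and diffusion moves cell-sized particles only a few tens of micrometres in a quarter of an hour.

Your knockout may therefore never reach the gel. Students would see a clear halo and conclude that bacteria can flee nickel without flagella, or that the wild type's halo is nothing special.

Draw a possible gap followed by a plateau. Non-swimmers can leave such an empty band, probably because loading leaves stagnant liquid around the plug, and its width has to be found in your own chamber. To illustrate indifference, give the class wild type around a buffer-only plug, which should be populated up to the edge. Have them photograph it at 15 minutes too, measure from the gel boundary, and judge repulsion against that swimming baseline.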